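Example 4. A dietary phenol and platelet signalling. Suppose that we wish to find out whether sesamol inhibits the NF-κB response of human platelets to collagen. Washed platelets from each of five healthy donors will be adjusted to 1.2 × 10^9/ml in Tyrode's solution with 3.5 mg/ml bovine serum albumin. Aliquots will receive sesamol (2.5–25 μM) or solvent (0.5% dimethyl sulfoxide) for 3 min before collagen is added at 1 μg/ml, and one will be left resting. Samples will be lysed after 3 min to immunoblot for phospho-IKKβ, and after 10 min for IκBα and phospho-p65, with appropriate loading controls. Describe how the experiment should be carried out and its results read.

Sesamol is a phenol, and concentrated phenols damage membranes, so could a weaker signal simply mean leaky platelets? That would generally take millimolar concentrations of such a small, only mildly lipophilic molecule. The top dose here is 25 μM, exposure lasts at most 13 min, and the compound is spread among a dense platelet suspension and roughly 50 μM albumin. Lysis is not a realistic explanation, and the experiment can proceed as planned.

Prepare each donor's platelets fresh, let them rest after washing, and warm them to 37 °C with about 1 mM calcium. Set up resting, solvent plus collagen, and sesamol plus collagen aliquots for each time point, using, for example, 2.5, 5, 10 and 25 μM sesamol. Keep dimethyl sulfoxide at 0.5% and stirring identical throughout. Preincubate for 3 min, add collagen, and stop the reactions at 3 or 10 min in lysis buffer containing protease and phosphatase inhibitors.

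Load equal platelet equivalents, with all of a donor's conditions on the same gel. Normalise phospho-IKKβ and phospho-p65 to their total proteins, and IκBα to tubulin or actin. Compare treatments within donors by repeated-measures analysis, with n = 5.

First confirm that collagen has worked: relative to resting platelets, the solvent sample should show more phospho-IKKβ at 3 min, and less IκBα and more phospho-p65 at 10 min. If sesamol inhibits this response, increasing doses will reduce both phosphorylation signals and preserve IκBα towards its resting level. If the bands match the solvent sample, there is no detectable inhibition over this range.

A dose-dependent reversal of all three changes means that sesamol inhibits collagen-induced NF-κB signalling in platelets, acting at or upstream of IKKβ.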